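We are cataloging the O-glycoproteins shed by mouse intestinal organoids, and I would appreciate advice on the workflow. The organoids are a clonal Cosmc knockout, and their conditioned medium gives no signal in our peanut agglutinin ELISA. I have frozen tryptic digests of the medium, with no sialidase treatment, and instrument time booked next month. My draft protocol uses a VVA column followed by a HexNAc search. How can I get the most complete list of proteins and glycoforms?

Widen both the capture and the search to cover core 1. Your organoids retain C1galt1, the synthase that Cosmc helps fold, and may make a little Gal-GalNAc without registering on the ELISA. Your draft would miss peptides carrying it. Support comes largely from human cell cultures, and experience elsewhere is mixed, so run one aliquot as a pilot.

1. Replace VVA with Jacalin to collect Tn and core 1 together.

2. Enter +203.0794 Da (HexNAc) and +365.1322 Da (Hex1HexNAc1) as variable serine and threonine modifications. Let them coexist, with room for every site to be occupied.

3. Because the digests were not desialylated, extract m/z 274.092 and 292.103. If either appears, allow +291.0954 Da per NeuAc.

4. Support each core 1 call with m/z 366.140 and a 162.0528 Da gain over the matching Tn-only peptide.

5. Acquire electron-transfer spectra. Intestinal cells can make core 3, whose galactosylated form weighs the same as core 1 plus a separate Tn. Leave undecidable cases ambiguous.

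For a control lacking core 1, knock out C1galt1 and confirm by MS.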